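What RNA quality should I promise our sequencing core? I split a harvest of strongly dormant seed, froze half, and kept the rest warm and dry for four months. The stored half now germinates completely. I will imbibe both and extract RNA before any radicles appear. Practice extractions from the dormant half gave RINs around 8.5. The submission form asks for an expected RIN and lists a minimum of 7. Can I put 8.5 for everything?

Put about 6.5 for the stored half. Months of warm, dry afterripening can cost roughly two RIN units even when every seed germinates, and early imbibition should not be expected to restore them. A minimum of 7 could therefore exclude that entire treatment.

The estimate rests on narrow evidence, so pilot both halves side by side. Ask the core now to accept values near 6, using one tolerant library method throughout. Re-extraction is unlikely to close a consistent gap, and because RIN will track dormancy status, adjusting for it statistically can erase real expression differences.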